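Anyone screening protein pairs for interaction would expect ten times as much of one partner to give ten times the background, and would divide accordingly. In split-intein luciferase screens, though, background can grow more slowly. Division then sinks real, abundant partners and lifts scarce ones that never bind. Measuring non-interacting pairs across the range exposes the error.

Every correction contains a prediction about background, and a wrong prediction ends up in the answer. Let us take that to a biosensor.

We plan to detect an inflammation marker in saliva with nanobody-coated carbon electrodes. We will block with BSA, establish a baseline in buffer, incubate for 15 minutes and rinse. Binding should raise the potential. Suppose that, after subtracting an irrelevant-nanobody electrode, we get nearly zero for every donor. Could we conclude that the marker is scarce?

The screener predicts background from abundance, and we predict it from a different nanobody's surface. On gold, such a control can rise after exposure to proteins that rinse off, BSA notwithstanding. The reason is unknown, and carbon needs its own test. But if salivary proteins lift our control about as much as binding lifts the sensor, we would declare a real marker missing.

So zero is inconclusive. Our equivalent of the non-interacting pairs is a set of spare controls exposed to marker-free saliva and the full range of standards. Examine their shifts before subtracting anything. If they move, try treating the surface, where the screener would refit a line. On gold, a night at 4 °C in 10 nM lysozyme in 1× PBS suppresses the shift and spares binding. Give both electrodes that treatment, and interpret donor samples only once controls stay within blank variability and added marker produces a clear response.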